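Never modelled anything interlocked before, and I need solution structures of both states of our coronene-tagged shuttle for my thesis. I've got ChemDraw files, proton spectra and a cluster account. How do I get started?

I'd run a conformer search with xtb and CREST, refine with DFT in ORCA, and test the results against your spectra. All are free for academic use. Expect an ensemble for each state, since shuttles are floppy.

1. Build each state in Avogadro. Import the ring and axle separately and thread them by hand, because ChemDraw's 3D conversion often mangles interlocked structures. Place the ring where your NMR suggests.
2. Optimise with GFN2-xTB, using the correct total charge and ALPB solvation matching your NMR solvent. Start without counterions in acetonitrile or DMSO, but include them in chloroform or dichloromethane, where ion pairing matters.
3. Search with CREST using GFN-FF and its default 6 kcal/mol window. Try 16 to 32 cores for a day or two. Start from both stations in each state, since the ring may not travel during a search, and check that the results remain threaded.
4. Rerank with GFN2-xTB, then optimise 10 to 20 distinct low-energy structures with r2SCAN-3c and implicit solvent. Beyond roughly 250 atoms, use single-point energies and optimise only the best few. Add xtb thermal corrections, which can reorder folded and open conformers.
5. Calculate proton shieldings, for example with PBE0/def2-TZVP, and Boltzmann-average them. Compare the shift changes between states with experiment, as many systematic errors cancel.

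The main trap is the coronene. These methods tend to favour folded, stacked structures too strongly in implicit solvent, so carry some half-open and extended conformers through as well. Folding may be real, though, and differ between states. The coronene's ring current gives you a useful check: protons sitting over its face should appear markedly upfield. Run a dilution series first, because intermolecular stacking produces similar shifts.

If yours is an ammonium/methyltriazolium shuttle with a tagged crown, place the ring using the triazolium CH and ammonium CH2 signals. A flexibly tethered porphyrin can reverse the N-methyl's usual upfield move on deprotonation, probably by folding over the vacant triazolium in the protonated state. Coronene might do likewise, which an untagged analogue would help you check.

If you can, record a ROESY spectrum of each state, since contacts between ring and axle are your strongest evidence of position. If the models stay collapsed against the evidence, switch to explicit-solvent molecular dynamics with GAFF2 in GROMACS or Amber. Take one structure through the whole workflow before submitting batches.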